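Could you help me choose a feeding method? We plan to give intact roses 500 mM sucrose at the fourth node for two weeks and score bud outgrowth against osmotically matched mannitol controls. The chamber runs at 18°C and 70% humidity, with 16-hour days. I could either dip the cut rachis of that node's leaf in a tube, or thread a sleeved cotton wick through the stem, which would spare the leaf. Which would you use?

The usual objection is that so much sugar could act osmotically, but your mannitol plants already cover that. I'm more concerned that one option asks a concentrated solution to travel along a carrier before it reaches its destination.

Liquid spread over fibers has a great deal of surface for its volume. If it loses water on the journey, the solute can come out as a solid, and the stronger the starting solution, the less drying that takes. The concentration in the reservoir then stops telling you the dose.

Your carrier would be the cotton, and any sucrose left on it is sucrose that the stem never gets. Should the buds stay dormant, you might decide that sugar can't release them, when they had simply been underfed by an unknown amount.

In rose, sugar at 300 mM and above can crystallize along a wick even when it is protected from drying, probably because some evaporation continues. So don't count on the sleeve. Wicks do work up to 200 mM, but diluting that far would abandon the dose you want to test.

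Use the rachis and keep your 500 mM, which is 171 g/L. Support a filled 1.5 mL tube beside the leaf at the fourth node, remove all the leaflets except the two nearest the stem, and immerse the freshly cut tip immediately to limit air entry. Feed the mannitol plants in the same way, and refill often enough that the tips stay submerged. After one week, cut another 0.5 cm off each rachis to renew the absorbing surface, and put it straight back in the solution.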